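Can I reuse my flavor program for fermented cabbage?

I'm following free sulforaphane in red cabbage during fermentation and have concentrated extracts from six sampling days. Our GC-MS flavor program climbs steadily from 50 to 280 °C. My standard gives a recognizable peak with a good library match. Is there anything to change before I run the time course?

Yes, pause the oven at 150 °C until sulforaphane is completely out. On a continuous climb it can decompose inside the column and still leave a convincing peak.

Plot m/z 113 for your standard. The product, 3-butenyl isothiocyanate, appears as a broad hump just ahead of sulforaphane when it forms in the column, so checking its usual early position misses this loss.

Cooling other zones won't cure it. A 225 °C inlet split 20:1 and a 290 °C transfer line are fine. Column loss isn't well quantified across instruments, so compare both programs on yours.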